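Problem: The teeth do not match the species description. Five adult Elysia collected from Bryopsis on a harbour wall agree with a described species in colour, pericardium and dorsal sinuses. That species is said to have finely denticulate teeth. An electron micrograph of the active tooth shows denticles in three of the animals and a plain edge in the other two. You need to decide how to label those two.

Likely cause: One radula can carry both tooth forms, and old descending teeth may bear denticles when the active tooth has none.

Remedy: Return all five mounts to the scanning electron microscope. Number the teeth outward from the active tooth, and image every accessible, fully formed edge in both limbs, tilting before accepting any as smooth. Log each position as denticulate, smooth or unscorable (hidden, dirty or broken). Where both states appear, write "smooth or finely denticulate within one radula". Such variation means that the edge alone cannot justify a different species label.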